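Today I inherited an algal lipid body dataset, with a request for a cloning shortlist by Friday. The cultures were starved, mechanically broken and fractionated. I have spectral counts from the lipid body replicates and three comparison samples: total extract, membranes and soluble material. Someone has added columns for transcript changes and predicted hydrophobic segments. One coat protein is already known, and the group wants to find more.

Most people would start by finding that coat protein's enrichment and keeping whatever matches it. But what would I do if its ratios were all around one? That can happen to a real coat protein in a workable preparation, perhaps because contaminants dilute the droplets while coat material leaks into the controls. So I won't calibrate on it or reject the batch over it. I'll ask whether it is abundant and whether staining showed intact droplets.

What I need is an abundance column. I'll keep proteins with at least two peptides and no missing lipid body replicate, calculate spectra per residue, normalize by each sample's sum, and average. A place in the top 10% is sufficient by itself.

After dropping obvious contaminants, I'll choose mainly from the top. Enrichment against every control can separate close neighbors, but a few abundant, unenriched proteins stay in. I mustn't let the transcript or hydrophobicity columns reshuffle things, since residents can be barely induced and anchorless.

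This ordering is only lightly supported. Imaging the fusions with a neutral lipid dye will tell me whether it holds here.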